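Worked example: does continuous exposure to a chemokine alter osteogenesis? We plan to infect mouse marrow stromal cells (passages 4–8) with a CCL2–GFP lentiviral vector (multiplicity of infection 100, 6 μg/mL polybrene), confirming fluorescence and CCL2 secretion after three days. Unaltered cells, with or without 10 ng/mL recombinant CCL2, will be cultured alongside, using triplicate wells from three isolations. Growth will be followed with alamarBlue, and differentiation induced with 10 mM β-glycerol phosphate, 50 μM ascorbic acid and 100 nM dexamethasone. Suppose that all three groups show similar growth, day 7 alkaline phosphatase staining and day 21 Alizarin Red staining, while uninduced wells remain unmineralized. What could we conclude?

Let's imagine that CCL2 really does alter osteogenesis and we missed it. Could the infection have hidden the effect? Polybrene and a heavy viral dose can impair these cells, and we have no GFP-only control. But the vector would have to cancel CCL2's effect closely in both stains while leaving growth unchanged. Our recombinant arm, which has neither virus nor polybrene, would also have to fail separately. That is unlikely.

Working further back, our day 3 check can't show whether exposure still differed during differentiation. The transgene might be silenced, or the stromal cells' own CCL2 might already saturate the response. However, integrated lentiviral vectors usually express for weeks, and dexamethasone tends to suppress endogenous CCL2, which should widen the difference. Provided we replenish the recombinant protein at each feed, the contrast probably holds, and assaying late medium would confirm it.

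We can therefore conclude that sustained extra CCL2 has no detectable effect on growth or osteogenic differentiation of these cells under this induction protocol. Staining could miss a small shift, and we haven't tested whether their own CCL2 is required, but the negative result stands.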